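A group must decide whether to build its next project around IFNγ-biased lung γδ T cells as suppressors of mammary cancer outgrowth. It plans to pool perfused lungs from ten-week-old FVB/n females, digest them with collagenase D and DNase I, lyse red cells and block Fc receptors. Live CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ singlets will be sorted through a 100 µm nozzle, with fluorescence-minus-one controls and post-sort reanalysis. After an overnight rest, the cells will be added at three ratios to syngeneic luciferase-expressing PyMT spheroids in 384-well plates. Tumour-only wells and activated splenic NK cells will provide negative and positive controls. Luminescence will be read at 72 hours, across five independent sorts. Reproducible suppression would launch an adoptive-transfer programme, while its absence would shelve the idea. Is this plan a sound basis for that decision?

Because a negative result would end the project, I am looking for steps that could silence or miss useful cells. Collagenase D is relatively gentle on surface markers, and brief red cell lysis and a 100 µm nozzle should be tolerated. Luciferase is foreign, but unprimed donors are unlikely to respond to it within 72 hours. Its signal reflects metabolism as well as cell number, which is acceptable for screening suppression.

The sorting antibodies are less innocent. Those against CD3 and TCRδ can stimulate or internalise the receptor, although cold staining and resting limit this. NK1.1 staining fails in many strains, but FVB/n cells do react, so I would not assume an empty gate. My concern is what the antibody binds. In Swiss-derived strains such as FVB, it can recognise inhibitory NKR-P1B, whereas its reputation for marking IFNγ-biased γδ cells rests on activating NKR-P1C in C57BL/6 mice. It could therefore select a different or narrow subset, and bound antibody might dampen function. Fluorescence-minus-one controls and reanalysis establish staining and purity, but cannot establish IFNγ bias.

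The overnight rest also does more than let cells recover. No cytokine support is described, and IFNγ-biased γδ cells depend heavily on IL-15 or IL-2 for survival and killing. These scarce, antibody-coated cells would spend nearly four days in culture with tumour cells unlikely to sustain them. Activated splenic NK cells arrive primed and can kill within hours, so the positive control could succeed while the γδ cells simply die. All five sorts would then reproduce the same misleading negative.

I think the plan carries a substantial risk of wrongly shelving the idea, and I am more certain about survival than about the marker. I would proceed with two changes. First, I would sort CD27-positive γδ cells instead of using NK1.1, confirming their IFNγ bias on an aliquot. Second, I would supply IL-15 throughout the rest and coculture, including tumour-only wells, accepting a negative only if the effectors remain viable.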